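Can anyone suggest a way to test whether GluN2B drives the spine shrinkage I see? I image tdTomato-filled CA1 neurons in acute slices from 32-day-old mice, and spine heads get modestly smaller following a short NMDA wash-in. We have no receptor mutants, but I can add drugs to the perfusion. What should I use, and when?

Use conantokin-G at 2 µM, starting 40 minutes ahead of baseline imaging and leaving it in for the entire session. Compare volume loss against vehicle 50–60 minutes after NMDA, counting mice as replicates. A much smaller loss supports GluN2B involvement, although the peptide's selectivity is only partly characterized.

It works by competing at GluN2B's glutamate site, where agonist binding triggers shrinkage without requiring ion flux. Avoid relying on the popular Ro 25-6981. Its allosteric action leaves shrinkage intact even at a dose that halves NMDA receptor current, giving you a false negative.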